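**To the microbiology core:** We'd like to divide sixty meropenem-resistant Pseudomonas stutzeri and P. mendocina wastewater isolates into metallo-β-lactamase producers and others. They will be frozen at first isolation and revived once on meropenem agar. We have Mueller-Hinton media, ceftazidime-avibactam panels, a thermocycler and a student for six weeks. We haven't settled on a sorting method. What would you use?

**Reply:** People usually ask about plasmid loss, but early freezing and selective revival should keep that small.

The choice that matters is whether to detect the enzyme's gene or infer it from survival. Survival tests ask a protein to work with whatever the medium provides. If a required metal runs short, having the protein can look like lacking it.

Your panels are tempting because avibactam leaves metallo-β-lactamases uninhibited, so producers should grow. However, some P. aeruginosa and Enterobacterales producers test susceptible even by microdilution, apparently owing to low zinc. I suspect, but can't say, that your species do likewise, in which case producers would be filed among your "others".

Don't exclude the class on susceptibility. Run PCR for NDM, VIM and IMP on all sixty, remembering that environmental isolates can carry families beyond these. Comparing the results with your panels will show whether they miss carriers.

A gene may be broken, so check activity before calling a carrier a producer or blaming zinc for its MIC. Incubate 10 µg meropenem disks for four hours in broth suspensions with and without 5 mM EDTA, then overnight on a susceptible E. coli lawn. Include known positives and negatives, as the method isn't validated for your species. If the plain suspension inactivates the drug, a zone at least 5 mm wider with EDTA indicates a metalloenzyme. A coexisting serine carbapenemase can mask that shift, so send us any unresolved carriers for sequencing.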